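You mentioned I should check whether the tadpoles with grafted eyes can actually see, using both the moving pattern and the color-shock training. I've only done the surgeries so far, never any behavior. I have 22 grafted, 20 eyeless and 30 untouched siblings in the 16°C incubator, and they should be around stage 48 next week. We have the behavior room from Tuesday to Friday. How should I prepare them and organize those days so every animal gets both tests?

Run the pattern first, since shocks could alter swimming. Training is your bottleneck: 72 animals at roughly 12 hours each, including rests, needs 24 parallel chambers for three full days. With fewer, train equal random subsets.

1. Now, warm everyone gradually to 22°C, watching stages because development will accelerate. Feed daily on a 12:12 light cycle, and pilot both tests on spare siblings.
2. On Monday, confirm stages and house individually with coded labels. Use food-free medium for the 24 hours before testing, because full tadpoles often swim too little to score. The best fast length is uncertain, so check it in your pilot.
3. On Tuesday, give each five minutes to settle, then four one-minute rotations, two each way, filming several dishes together. Feed straight afterward.
4. From Wednesday to Friday, train 24 daily, mixing groups. Measure red/blue preference, then run six cycles of pairing red with shock, resting and retesting without shock. Feed directly beforehand and keep food in the chambers, since hungry tadpoles learn poorly.

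If untouched animals don't learn on Wednesday, fix that before continuing. Grafted animals must outperform eyeless ones, which can still sense light.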